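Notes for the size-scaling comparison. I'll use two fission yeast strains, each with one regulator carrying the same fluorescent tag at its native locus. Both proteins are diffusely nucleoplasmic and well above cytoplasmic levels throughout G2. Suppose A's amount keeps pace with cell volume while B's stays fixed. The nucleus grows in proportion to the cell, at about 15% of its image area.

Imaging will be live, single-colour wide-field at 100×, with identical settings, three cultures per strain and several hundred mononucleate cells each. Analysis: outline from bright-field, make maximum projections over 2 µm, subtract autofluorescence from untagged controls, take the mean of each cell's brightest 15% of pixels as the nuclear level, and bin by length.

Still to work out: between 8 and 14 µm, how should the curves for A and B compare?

Without a nuclear marker, I rely on the brightest pixels being nuclear. Both proteins stay well above cytoplasmic levels and the nucleus fills about 15% of the image, so they will be. Any small mismatch at the rim affects both strains alike.

At constant width, cell and nuclear volumes rise roughly 1.75-fold. A's concentration therefore holds steady, while B's falls to about 57%. Wide-field imaging collects a little extra light from a thicker nucleus, which may tilt both curves slightly upwards without closing the gap.

Normalised at 8 µm, A should stay nearly flat, while B should decline smoothly, ending roughly 30 to 45% lower at 14 µm.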